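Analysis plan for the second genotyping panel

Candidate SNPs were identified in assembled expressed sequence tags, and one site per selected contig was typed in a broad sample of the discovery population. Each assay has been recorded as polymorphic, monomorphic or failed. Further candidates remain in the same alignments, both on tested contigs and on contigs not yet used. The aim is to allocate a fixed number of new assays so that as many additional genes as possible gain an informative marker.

Give untried and previously failed contigs equal first priority, avoiding earlier oligo sites, and use monomorphic contigs last regardless of design score. Pooling all unsuccessful contigs would waste assays, because failure is probably site-specific, whereas the misleading reads behind a monomorphic prediction can support others on that contig. We will define yield as assay success times the polymorphic share of successful assays. We will budget first-panel yield for the priority groups and two-thirds of it for monomorphic contigs. Because support for these figures is slim, we will re-estimate both rates by group, with binomial confidence intervals.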